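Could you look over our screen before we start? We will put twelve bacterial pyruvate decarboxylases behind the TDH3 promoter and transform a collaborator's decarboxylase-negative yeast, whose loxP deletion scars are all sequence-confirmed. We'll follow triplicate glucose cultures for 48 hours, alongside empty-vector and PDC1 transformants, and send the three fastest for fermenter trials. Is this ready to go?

Your strain has been verified where it was edited and is being assumed normal everywhere else. Each round of manipulation and single-colony picking can fix unrelated changes, and replicates faithfully reproduce their effects. Virologists meet this when a mutant and its repaired control are both correct at the target gene, but differ elsewhere in ways that invent or hide a phenotype.

In yeast like yours, a background defect can impose a growth ceiling. Rearrangement during Cre-loxP recycling is the suspected cause, though it is unproven. Your PDC1 control would sit under the same ceiling, so the screen would look successful while your top three were chosen by noise.

Add the wild-type parent, and check before screening that PDC1 brings the host reasonably close to it. In the assay medium, fit exponential slopes of ln(OD) against time for the parent and both controls. Plasmid burden may cost some speed, but rescue to only a third of wild type is a reason to rebuild. Use Cas9 in your healthy production background, removing PDC5 and PDC6 first and PDC1 last. Keep the strain on ethanol and glycerol, cure the guide plasmids and repeat the controls. Then screen all twelve, disregarding any shortlist from the old host.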